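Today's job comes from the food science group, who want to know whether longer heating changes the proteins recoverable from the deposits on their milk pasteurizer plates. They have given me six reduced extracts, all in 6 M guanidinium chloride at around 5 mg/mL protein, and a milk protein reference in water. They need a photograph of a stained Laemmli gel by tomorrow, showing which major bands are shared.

I should bring everything to 3 M guanidinium, load it directly, and stop early in the run to flush the wells and change the buffer. Running straight through would leave guanidinium dodecyl sulfate clogging the wells and extra salt disturbing the separation. Cleaning up six extracts would avoid that, but a comparison of patterns probably does not require it.

The amount of water to add is V(C/3 − 1), where V is sample volume and C is molarity. At 6 M, that means an equal volume, leaving about 2.5 mg/mL protein. The reference that runs beside the extracts needs matching salt too. It takes V(3 − C)/5 of 8 M stock, or 15 µL for 25 µL of reference. I will work out equal protein loads after these additions.

Each tube then receives one volume of 5× Laemmli buffer for every four of sample. I will have the tank assembled before boiling so that loading can follow at once.

Timing the pause matters most. I will keep the supply at 80 V until the wells have developed their precipitate and the tracking dye has crossed into the stacker. Cloudiness alone is not my cue, since the protein might still be washed out. Once both have happened, I will shut off the current, pipette buffer through the wells, and replace the running buffer in the gel compartment. Protein already inside should go on to resolve, so I can finish at normal settings and stain with Coomassie.

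There is little evidence on how well this transfers between sample types. A second portion of reference, without guanidinium and several lanes away, will let me judge band loss and displacement. I will report patterns without claiming absolute amounts.

Before taking the photograph, I will look for regular lanes with clear large and small bands. For crooked lanes I will verify salt matching and load less, and for pale ones I will confirm the input and postpone the flush slightly. Continued trouble would justify ethanol precipitation.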